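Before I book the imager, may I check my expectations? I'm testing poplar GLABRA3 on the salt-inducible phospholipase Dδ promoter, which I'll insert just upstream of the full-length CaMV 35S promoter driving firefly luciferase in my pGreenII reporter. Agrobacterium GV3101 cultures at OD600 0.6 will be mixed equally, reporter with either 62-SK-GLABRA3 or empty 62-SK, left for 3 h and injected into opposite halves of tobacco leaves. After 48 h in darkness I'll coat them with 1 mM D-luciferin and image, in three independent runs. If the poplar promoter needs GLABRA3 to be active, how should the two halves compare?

I'd expect both halves to glow brightly, probably at similar levels, even if the poplar promoter depends completely on GLABRA3. I would change the reporter before booking the imager.

What stops me is the full-length 35S promoter sitting between your insert and luciferase. It has its own enhancers, TATA box and transcription start site, and it is very active in tobacco without any help. Putting a silent poplar promoter upstream won't switch it off, so the empty-vector half will already be making plenty of luciferase.

Could GLABRA3 add something on top? Possibly, if it binds upstream and acts as an extra enhancer, but that would be an increment on a large background, and easily lost in the variation between infiltrations. Transcripts starting in the poplar promoter wouldn't help much either, because they would carry the whole 35S sequence as a long leader and probably translate poorly. So equal halves wouldn't tell you that GLABRA3 does nothing, and a small difference would be hard to assign to your promoter. Three runs would only repeat that ambiguity.

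I'd put the phospholipase Dδ promoter directly in front of a promoterless luciferase, as in pGreenII 0800-LUC. If you want to test a short fragment as an enhancer, use a minimal 35S promoter, cut back to about −46. Do look at your map, because 0800-LUC has a 35S promoter driving Renilla in a separate cassette, and that one is fine. It gives you a way to normalise the firefly signal in leaf extracts. I'd also include the reporter without an insert, with and without GLABRA3.

Your infiltration and imaging plan can stay as it is. With the rebuilt reporter, a GLABRA3-dependent promoter should give a dim empty-vector half and a clearly brighter GLABRA3 half.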